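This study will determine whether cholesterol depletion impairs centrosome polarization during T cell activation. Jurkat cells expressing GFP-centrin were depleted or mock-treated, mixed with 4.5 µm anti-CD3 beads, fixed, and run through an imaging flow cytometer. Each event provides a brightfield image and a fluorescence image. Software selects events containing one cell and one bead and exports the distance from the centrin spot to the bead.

**Primary endpoint.** Polarization will be measured in an added flat-surface experiment. Jurkat cells can efficiently engulf anti-CD3 beads, so a treatment that alters uptake could shift the exported distances without altering polarization. Two-dimensional cytometer images can miss internalization, and collecting more events will not remove the bias.

**Procedure.** Cells carrying mouse anti-CD3 (1 µg/ml, 20 minutes on ice) will spend 15 minutes at 37°C on glass precoated with 25 µg/ml anti-mouse IgG. After fixation and phalloidin staining, random fields will be imaged at 0.2 µm axial intervals. All cells, at least 70 per arm, will be assessed for a centered centrosome at the glass in xz and yz. We will also report centrosome height normalized to cell height, with thresholds drawn from non-activating adhesive glass.

**Cytometry data.** Because uptake frequency is not established, fresh fixed, unpermeabilized samples will receive fluorescent anti-mouse IgG to mark exposed beads. We will report the unlabeled fraction per arm. Distances from confirmed surface contacts will support the endpoint only if uptake is rare. Existing files will be presented as proximity, with internalization stated as an alternative explanation.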